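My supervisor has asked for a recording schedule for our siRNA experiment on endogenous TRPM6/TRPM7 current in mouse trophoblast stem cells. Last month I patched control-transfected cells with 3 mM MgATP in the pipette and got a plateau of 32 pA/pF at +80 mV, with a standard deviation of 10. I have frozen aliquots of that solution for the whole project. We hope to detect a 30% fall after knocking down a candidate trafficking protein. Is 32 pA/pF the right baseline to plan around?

Native TRPM6/TRPM7 current is roughly halved by 3 mM internal MgATP, even with TRPM6 present. That matters when an amplitude measured without nucleotide is used to plan recordings with it. Your baseline was measured in the very solution you will be using, so it already includes the inhibition. Plan around 32 pA/pF, since scaling it down would count the same loss twice.

A 30% fall is 9.6 pA/pF. The usual approximation for 80% power at a two-sided 5% level is 16 × (SD/difference)^2 cells per group, which comes to about 18. Schedule around 25 attempts per group, or more if you often lose seals before the plateau.

Divide these among several independent transfections and allow for that grouping when you analyse them. Verify the knockdown each time, and alternate control and knockdown coverslips, ideally blind to their identity. Thaw a fresh aliquot daily and keep it on ice. Take the fully developed current at +80 mV, at around 400 seconds, using the same leak and series resistance criteria as last month.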